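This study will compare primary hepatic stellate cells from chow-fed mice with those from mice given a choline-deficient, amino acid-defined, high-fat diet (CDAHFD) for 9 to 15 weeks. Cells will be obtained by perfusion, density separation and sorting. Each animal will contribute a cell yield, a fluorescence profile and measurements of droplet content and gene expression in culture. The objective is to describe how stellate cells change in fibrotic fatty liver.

Culture quality will be assessed before any outcome. Aseptic handling alone may fail throughout the CDAHFD arm, probably because intestinal bacteria have reached the liver, which would confound diet with contamination. In both arms, all buffers following the EGTA perfusion will therefore contain 200 U/mL penicillin, 200 µg/mL streptomycin and 70 µg/mL gentamicin. Culture medium will also contain antibiotics.

An initial diet preparation will be examined daily alongside chow and buffer-only wells. Diet-specific growth will prompt liver 16S qPCR. Contaminated cultures will be excluded and reported by arm. Neither sterility nor an absence of antibiotic effects on longer cultures will be assumed.

Droplet loss will not define disease-associated cells. Blue-only cells (405 nm excitation) will be analyzed separately from enlarged, droplet-rich cells that also fluoresce green (488 nm excitation), with chow setting the threshold. Because the latter are fragile, gates will be verified microscopically and yields counted manually. They will be reported as putative stellate cells, with purity assessed by desmin, CD45 and F4/80 co-staining.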